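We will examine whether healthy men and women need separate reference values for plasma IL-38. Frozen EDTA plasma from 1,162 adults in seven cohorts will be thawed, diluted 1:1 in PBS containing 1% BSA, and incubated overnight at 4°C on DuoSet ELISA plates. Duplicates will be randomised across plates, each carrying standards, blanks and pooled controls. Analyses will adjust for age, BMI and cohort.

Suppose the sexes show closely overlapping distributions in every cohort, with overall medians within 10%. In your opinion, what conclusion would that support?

The comparison is well protected. Randomisation keeps plate effects separate from sex, pooled controls track assay drift, and adjustment covers age, BMI and cohort. With 1,162 adults, a substantial sex difference should be visible.

Freezing and thawing could reduce measurable IL-38, but to conceal a real difference it would have to remove more from whichever sex had higher levels, by about the right amount, in all seven cohorts. Men's and women's samples go through the same handling, and a shared proportional loss leaves their ratio and overlap unchanged. It is not a credible explanation for the agreement.

Separate reference values are useful when the distributions differ enough for common limits to misclassify one group. Here they overlap closely in every cohort, and a median difference under 10% is small beside the usual variation in cytokine levels between people. The result supports a single reference interval for plasma IL-38 in healthy men and women, as measured by this assay.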